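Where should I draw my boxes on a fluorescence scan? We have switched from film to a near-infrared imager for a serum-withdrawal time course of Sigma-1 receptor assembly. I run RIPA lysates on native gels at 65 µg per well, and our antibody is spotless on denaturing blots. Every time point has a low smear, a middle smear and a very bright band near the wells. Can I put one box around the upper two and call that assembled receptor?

**Accepted answer:** Leave the brightest band out, because it is probably background, whichever imager you use. With that much RIPA lysate, a top band can appear even in knockout cells, and including it would flatten your time course. Specificity on denaturing blots need not transfer to native ones.

Box the middle (oligomer) and low (protomer) smears separately and report middle/(middle + low). Antibodies may differ, so check yours: both smears should be absent from a knockout lane, and BD-1047 treatment should shift signal into the middle. Loading 25 µg should weaken the top, although that alone proves nothing.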